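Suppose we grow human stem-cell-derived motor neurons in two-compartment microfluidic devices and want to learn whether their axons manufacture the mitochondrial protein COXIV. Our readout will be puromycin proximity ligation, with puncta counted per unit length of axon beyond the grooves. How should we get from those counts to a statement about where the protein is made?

Start with how a punctum arises. A ribosome attaches puromycin to a growing chain, and after fixation, antibodies against puromycin and the target give a spot where they bind close together. The spot records the chain's position at fixation.

An axonal count can therefore contain background, chains made in the axon, and any labelled chains that arrived from elsewhere. It is tempting to dismiss the last term when the pulse is short and the axon long. Yet in embryonic rat cortical neurons, 15 minutes of puromycin confined to the somatic compartment produces axonal Rtn-1C puncta across 750-µm grooves. Labelled peptides might travel, or free puromycin might reach axonal ribosomes. Neither explanation is proven, so we need a design that holds under both.

If cell bodies make no labelled chains, they have none to export. In the rat system, axon-only puromycin achieves this, leaving virtually no somatic Rtn-1C puncta. Crossover is not established for human motor neurons or COXIV, so we take the rat conditions as a starting point and check each inference.

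1. To exclude a somatic source, give 1.8 µM puromycin to the axons alone for 15 minutes and fix immediately. Image the cell bodies to confirm that they are virtually unlabelled. The conclusion rests mainly on this step.
2. To define background, treat control axons with 40 nM emetine for 90 minutes before the same pulse.
3. To confirm the protein's identity, apply COXIV siRNA only to axons for 24 hours before labelling, and look for fewer puncta.
4. To measure crossover in the opposite direction, pulse a sister device only on the somatic side and image both compartments. Axonal counts above background reveal crossover, and direct axonal labelling should give more.

An inhibitor alone would show that the signal needs translation, while the unlabelled cell bodies tell us where that translation occurred. We therefore report local COXIV synthesis when axon-only counts exceed the emetine background and the cell bodies remain virtually blank.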